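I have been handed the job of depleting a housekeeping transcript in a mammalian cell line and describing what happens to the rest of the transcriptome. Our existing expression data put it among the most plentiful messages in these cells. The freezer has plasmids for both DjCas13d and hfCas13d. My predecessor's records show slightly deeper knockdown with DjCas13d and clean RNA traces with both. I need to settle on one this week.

I should use hfCas13d, because the target is abundant. Plentiful target activates plenty of enzyme, and DjCas13d can then cut bystander RNAs and shift hundreds of genes with rRNA still looking clean. Neither those traces nor a non-targeting guide, which leaves the enzyme idle, would warn me. With hfCas13d I can expect similar depletion and far fewer spurious changes. Other labs' findings are mixed, so I will first check each enzyme with an untargeted fluorescent reporter at 24 to 48 hours. A targeting to non-targeting signal ratio consistently below one would suggest collateral cutting.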